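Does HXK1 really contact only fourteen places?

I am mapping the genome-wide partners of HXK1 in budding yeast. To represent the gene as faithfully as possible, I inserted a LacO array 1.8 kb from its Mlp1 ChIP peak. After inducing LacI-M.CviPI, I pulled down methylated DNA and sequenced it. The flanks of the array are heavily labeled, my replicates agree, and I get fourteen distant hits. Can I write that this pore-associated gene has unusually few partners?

Best answer: Not yet, because the position of your array could explain that number. Within about 3 kb of a pore attachment site, an array picks up several-fold to over tenfold fewer distant contacts than one 6–9 kb out. The likely reason is that DNA beside the anchor barely moves, whereas a longer tether lets the enzyme visit more regions and leave lasting marks. The flanks get labeled either way, and replicates share the same placement, so neither check rules this out.

Here is what I would do.

1. Pick a new insertion 7–9 kb from the peak. Look both ways along the chromosome so that you do not land beside another Mlp1 site. This is the change that matters most.
2. Insert 256 LacO repeats. Grow this strain alongside your current one and a control that has the enzyme but no array.
3. Induce weakly for about two hours, using the dose that maximizes local methylation relative to the control.
4. Immunoprecipitate and sequence as before. Tally reads per nucleosome-depleted region, as fixed windows wash out the signal.
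5. Require log2 fold change above 0.7 and adjusted P below 0.05. Score hits past 30 kb or on other chromosomes as long-distance.
6. Check whether the partners are Mlp1-bound more often than nucleosome-depleted regions overall. To claim pore dependence, delete both MLP1 and MLP2 and look for loss of distant signal with local signal preserved.
7. Verify a few pairs by targeted 3C. Hi-C, Micro-C and 4C usually miss these contacts.

Publish each count with its distance to the anchor, and compare HXK1 only with loci mapped at similar spacing. Your fourteen may well be its closest partners, in which case they should rank high in the new map.

The 7–9 kb range is a practical choice rather than a proven optimum. Local context may also matter, which a second offset insertion would help you check.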